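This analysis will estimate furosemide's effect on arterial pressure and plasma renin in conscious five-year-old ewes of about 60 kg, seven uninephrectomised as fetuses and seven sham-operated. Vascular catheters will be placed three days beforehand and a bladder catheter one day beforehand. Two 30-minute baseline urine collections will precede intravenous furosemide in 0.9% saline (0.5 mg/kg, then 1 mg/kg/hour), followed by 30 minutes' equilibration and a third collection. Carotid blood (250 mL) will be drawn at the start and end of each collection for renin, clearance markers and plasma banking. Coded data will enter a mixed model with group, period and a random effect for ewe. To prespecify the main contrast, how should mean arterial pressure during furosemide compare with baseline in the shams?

The obvious expectation is that mean arterial pressure in the shams will hold steady or fall slightly while renin rises, because conscious animals compensate well for a short diuresis.

That assumes the procedure itself leaves the circulation undisturbed. A small volume of saline vehicle should do so, but this sampling will not. A 60 kg ewe has roughly 3.5 to 4 litres of blood. Six 250 mL draws remove 1.5 litres, or about 40%, and sharing a draw between the baseline collections still removes 1.25 litres. Some 750 to 1,000 mL will be gone before furosemide starts. That is already a substantial haemorrhage, enough to raise renin and reduce urine flow, and further bleeding on top of diuresis is likely to overwhelm compensation.

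Pressure will therefore probably fall well below baseline, with tachycardia, a large renin rise and a real risk of collapse. The fall cannot be attributed to furosemide, because cumulative blood loss increases with period and the model cannot separate them. Bleeding both groups equally does not rescue this contrast, which is made within animals.

The protocol should not run as written. Draws will be cut to about 5 to 10 mL, totalling no more than 60 mL, with banking limited to leftover plasma. Only under that schedule should we prespecify little change or a small fall in sham pressure.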